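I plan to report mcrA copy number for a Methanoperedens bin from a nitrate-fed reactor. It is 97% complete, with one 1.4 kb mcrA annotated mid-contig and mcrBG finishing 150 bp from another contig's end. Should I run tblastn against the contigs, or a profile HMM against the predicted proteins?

Your second route counts only what an earlier filter accepted, and filters built around typical targets drop atypical ones. PCR screens for a Listeria lineage do this too, rejecting true members that lack the marker gene.

Your filter is the gene caller. If it skipped a partial mcrA in those 150 bp, even a perfect HMM would undercount. That's just a possibility for Methanoperedens, but in ANME-1 a solitary short mcrA can be a truncated duplicate, with the operon copy left uncalled at a contig edge.

So use tblastn with full-length McrA, adding nucleotide alignment for a tiny remnant. Check whether XerC/XerD-type integrases flank the short gene, as they do in those ANME-1. Then align both sequences to a full-length reference. Report two probable loci if they cover the same positions but have different neighbours.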